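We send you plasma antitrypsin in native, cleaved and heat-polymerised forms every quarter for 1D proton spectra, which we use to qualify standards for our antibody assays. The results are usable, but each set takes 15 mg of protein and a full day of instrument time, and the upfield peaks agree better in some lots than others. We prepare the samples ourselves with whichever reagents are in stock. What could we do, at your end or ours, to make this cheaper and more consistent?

I'd standardise the protease and buffer first, since cleavage site, pH, salt and additives can all move upfield peaks.

1. Check which protease each lot used. Glu-C leaves the inserted strand four residues short, shifting nearby methyls. Chymotrypsin cuts at P1-P1′ and matches polymer better, but loses much protein as covalent complex, which needs removing by anion exchange. If you only need to distinguish native from cleaved, use Glu-C every time to save protein.
2. Dialyse all three forms together into 20 mM sodium phosphate, 50 mM NaCl, pH 7.4, then add 10% D2O and DSS. Avoid Tris and glycerol, and rinse concentrators.
3. Fix the protease ratio and the heating time, temperature and concentration. Check each lot by SDS and native PAGE.
4. Use 3 mm tubes with 180 µL at 10 mg/mL, totalling about 5.5 mg per set.
5. At our end, request fixed temperature and processing, a cryoprobe if available, and only enough scans for your acceptance criteria.

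The biggest saving would be freezing one large lot in aliquots at -80 C. Once you've confirmed that each form survives thawing, quarterly gels and ELISAs could replace most NMR.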